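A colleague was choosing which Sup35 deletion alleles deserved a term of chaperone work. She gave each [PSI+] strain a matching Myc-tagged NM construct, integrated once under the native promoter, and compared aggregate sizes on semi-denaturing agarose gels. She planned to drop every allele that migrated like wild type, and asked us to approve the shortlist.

Before dropping any allele, repeat the comparison in strains without NM-Myc, using a Sup35 antibody and matched protein levels. The fragment can erase a real size difference even as a single, natively expressed copy bearing the same mutation, so your rejects could include an allele you want. This does not happen with every mutant, which is why the fragment-free gel must decide the shortlist. If the chaperone work needs a tag, use matching full-length Sup35, after confirming side by side that it preserves the direction and approximate size of the untagged difference.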